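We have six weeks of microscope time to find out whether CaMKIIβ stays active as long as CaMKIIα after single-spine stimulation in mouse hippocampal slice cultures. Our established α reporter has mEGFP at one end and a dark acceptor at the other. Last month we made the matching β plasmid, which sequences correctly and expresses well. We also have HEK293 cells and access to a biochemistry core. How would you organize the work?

Start by finding out whether the new reporter forms holoenzymes. This layout suits α, but its β equivalent appears to yield many smaller species. CaMKII stays on through phosphorylation between neighbouring subunits, and losing that phosphorylation shortens α decay roughly tenfold. Faulty assembly could thus create a convincing isoform difference despite good expression, and normalization would not remove it.

1. Give priority to fluorescence-detection size-exclusion chromatography. Express both reporters and a singly tagged version of each isoform in separate HEK293 dishes for two days. Sonicate in buffered saline, ultracentrifuge, and inject the supernatants onto Superose 6, exciting at 475 nm and detecting at 507 nm. Compare the area near the reference peak with the area eluting later. Run a denaturing gel to rule out cleaved protein.

2. Confirm by fluorescence correlation spectroscopy on lysates, with a monomeric control. Fit G(t) = G(0)/[(1 + t/T)√(1 + (w/z)²t/T)], where T is diffusion time and w and z are the lateral and axial focal radii from bead measurements. With two-photon excitation, D = w²/(8T). Holoenzymes should be near 10 µm²/s and truncated monomers near 60 µm²/s, although your controls take precedence. One fitted value can conceal a mixture. Coexpress rising proportions of untagged kinase to test coassembly.

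3. Image two mutants of each reporter. Blocking calmodulin binding should eliminate the response. Removing the autophosphorylation site should hasten decay, and if it does not, the parent may lack sustained activity.

4. Repair abnormal assembly with new linkers, different tag positions or untagged subunits, then redo both sizing and imaging. A gap that closes after repair was probably artificial.

5. Collect the main dataset with validated reporters, calibrating their amplitudes separately.

The β concern rests on cell-line lysate, and endogenous subunits in your slices may partly compensate. The isoforms could also truly differ. Until the checks pass, attribute differences to the reporters and mention assembly as a candidate cause.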